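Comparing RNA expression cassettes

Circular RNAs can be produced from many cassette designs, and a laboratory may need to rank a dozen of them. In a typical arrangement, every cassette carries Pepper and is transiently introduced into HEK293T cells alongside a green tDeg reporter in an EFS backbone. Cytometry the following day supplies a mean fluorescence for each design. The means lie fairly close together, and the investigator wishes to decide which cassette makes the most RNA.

Similar readings need not imply similar RNA yields. A large background shared by every sample compresses their differences, and this detector acquires such a background when its production apparently outruns its destruction.

Calibrate the detector before ranking anything. Prepare it with UbC and miniCMV promoters as well as EFS. Pair each version with one reference Pepper cassette at a fixed dose, and separately with empty vector. At the assay's readout time, divide the reference mean by the empty-vector mean. Declare any correction for autofluorescence, as corrected ratios are larger.

UbC is the usual starting choice, allowing something like a tenfold response. MiniCMV also keeps the blank dim, but its lower output allows nearer sixfold. EFS, despite its moderate reputation, tends to give two green populations only twofold apart. These approximations have a slender basis and may shift with reporter design or timing, which is why local calibration matters.

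Adopt the version with the greatest response among those with an almost dark blank and adequate brightness. Then measure all the cassettes again with it.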